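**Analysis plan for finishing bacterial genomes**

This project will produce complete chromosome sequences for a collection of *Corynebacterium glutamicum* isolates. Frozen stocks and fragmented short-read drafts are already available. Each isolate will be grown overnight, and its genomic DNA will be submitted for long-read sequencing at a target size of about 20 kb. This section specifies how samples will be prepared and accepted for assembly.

Most laboratories would begin with mechanical disruption and turn to detergent if the DNA proved short. Here, the former risks fragments of only 2–8 kb, and the latter may leave the envelope unbroken.

We will therefore supplement detergents with Zymolyase. The absence of yeast glucan does not rule out this product, because it has protease activity as well.

Each pellet from 25 ml of culture will receive 30 units of Zymolyase 100T in 2 ml of buffer (2% SDS, 2% Triton X-100, 2% Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A). Tubes will spend 30 minutes at 50°C and 3 hours at 37°C before gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

Because support for the procedure is narrow and its mechanism unconfirmed, each isolate will have an enzyme-free control. Acceptance will require fragments near 20 kb by pulsed-field electrophoresis and sufficient DNA by fluorometry. Read lengths will be assessed separately before assembly, since long input does not guarantee long reads.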